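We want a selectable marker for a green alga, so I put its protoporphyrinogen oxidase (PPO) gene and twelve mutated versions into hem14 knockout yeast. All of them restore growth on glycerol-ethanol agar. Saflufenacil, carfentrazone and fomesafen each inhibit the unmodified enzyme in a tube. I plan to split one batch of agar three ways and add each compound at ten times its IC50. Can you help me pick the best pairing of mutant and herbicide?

At those doses, even sensitive strains may grow. Expect to need hundreds of times the IC50, and choose each herbicide's pH separately. Start saflufenacil at 500 µM and pH 3. Carfentrazone is weaker there, so start it at 100 µM and pH 6–7. These conditions rest on limited work with a plant enzyme, so test your unmodified gene in twofold dose steps at both pH values until growth nearly stops. Fomesafen may fail at both. If so, use enzyme assays, because a mutant's growth would not show resistance.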